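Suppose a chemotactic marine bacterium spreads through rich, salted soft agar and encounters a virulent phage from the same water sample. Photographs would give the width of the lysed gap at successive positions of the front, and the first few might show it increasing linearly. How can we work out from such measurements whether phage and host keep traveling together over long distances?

Let the front move at speed v along an available path L. Observation then lasts about T = L/v.

Let w(x) be the gap width after travel x. Early straight edges give w ≈ a(x − x₀), where x₀ marks the encounter and a is the opening slope. Both an ever-widening gap and one that later closes fit this expression, so a cannot distinguish them. Seeing closure at time t requires L > vt.

For E. coli with T4 or T7 in LB, gaps typically close to a narrow traveling infection, and t can be about 30 hours. For this marine pair, that is a possibility to check. If v were 0.4 cm per hour, that timing would require over 12 cm, whereas a center-inoculated standard dish offers 4.5.

So measure v without phage, inoculate a 24-cm plate near its corner, and place phage 2 cm ahead, using a few to at least 10,000 plaque-forming units across plates. Track w for about 48 hours. Conclude that a narrow infection travels on if w shrinks to a persistent trail with phage at its tip; if w keeps rising, report divergence through L only.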